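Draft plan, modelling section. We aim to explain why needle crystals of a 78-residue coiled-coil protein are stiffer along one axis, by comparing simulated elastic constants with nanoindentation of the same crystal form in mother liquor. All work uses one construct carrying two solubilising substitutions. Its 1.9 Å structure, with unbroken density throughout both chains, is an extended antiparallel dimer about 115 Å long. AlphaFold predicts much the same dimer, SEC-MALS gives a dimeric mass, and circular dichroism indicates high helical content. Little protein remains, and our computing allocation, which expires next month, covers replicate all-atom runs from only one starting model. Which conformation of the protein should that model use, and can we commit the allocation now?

The quantity to be explained is the directional stiffness of a crystal, so the simulation needs the conformation and contacts present in that crystal. The 1.9 Å structure shows an extended antiparallel dimer, and 78 helical residues at about 1.5 Å each give 117 Å, which fits the observed length.

A long dimer can sometimes be a domain-swapped version of a compact hairpin, or be traced wrongly across a disordered stretch. Here the density is unbroken through both chains, leaving little room for mistaken connectivity. SEC-MALS supports a dimer in solution, and the helical content is consistent with it, although neither fixes its shape. AlphaFold's agreement adds modest support. Even if a hairpin existed in solution, the indenter would still be pressing on the crystallised form.

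The solubilising substitutions could make this protein behave unlike the wild type, but the structure and the indented crystals use the same construct. Provided the model retains both, they introduce no mismatch. Spending the remaining protein on further solution measurements would not change the starting coordinates.

The simulation and experiment are more likely to part company over surroundings and timescale. An isolated dimer would lack the lattice contacts that carry load, so the model must be a periodic, hydrated crystal. Simulated deformation is also much faster than indentation, and an indentation modulus mixes several elastic constants. That calls for comparing derived directional moduli, with more faith in their ratios than in their absolute values, but it gives no reason to prefer another fold.

I would commit the allocation now to the extended antiparallel crystallographic dimer, with both substitutions, expanded by crystal symmetry into a supercell solvated to match the mother liquor. The one check, during ordinary equilibration, is that the cell dimensions stay near their measured values before strain is applied. I am very confident about the conformation, and less sure that the absolute stiffnesses will match.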